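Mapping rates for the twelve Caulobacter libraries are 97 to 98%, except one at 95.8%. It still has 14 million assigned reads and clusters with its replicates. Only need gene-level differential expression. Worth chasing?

No, that library is fine to keep. A mapping rate of 95.8% is very good, and a gap of one or two percentage points is ordinary variation between preps, often from a little more adapter or low-quality sequence. Fourteen million assigned reads is ample for a genome of roughly 4,000 genes, and clustering with its replicates is the check that matters most.

Go ahead with all twelve, giving the raw counts to DESeq2 or edgeR. Their normalization handles differences in depth, so this sample needs no special treatment.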